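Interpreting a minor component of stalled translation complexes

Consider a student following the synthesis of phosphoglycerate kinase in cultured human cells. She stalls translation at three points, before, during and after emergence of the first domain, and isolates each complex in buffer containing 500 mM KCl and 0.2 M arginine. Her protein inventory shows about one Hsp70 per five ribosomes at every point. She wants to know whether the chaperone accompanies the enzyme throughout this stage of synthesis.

The Hsp70 looks like the survivor of a larger chain-bound population, but it may occupy sites made during isolation. This buffer can dislodge the 40S, freeing bridge proteins such as eL24 to act as substrates. An unchanging ratio is a warning, since a chain's binding sites usually appear and disappear as it grows and folds.

The student should first normalize iBAQ abundances to the large-subunit average. A chain value near one, scarce 40S proteins and the presence of eIF6 indicate chain-bearing 60S particles.

Her main task is then to find the chaperone's partner. She should transfer the complexes into arginine-free HEPES containing magnesium and 100 mM KCl, apply 1 mM DSBU for one hour at 25 °C, and search for crosslinks among all components. Links between the chain and uL29 would establish that chain contacts are detectable.

If Hsp70 links only to the ribosome, its steady level is probably background. The mechanism remains an inference from narrow evidence, and undetected contacts may exist. Whether Hsp70 accompanies the enzyme in cells requires milder isolation or in-cell measurement.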